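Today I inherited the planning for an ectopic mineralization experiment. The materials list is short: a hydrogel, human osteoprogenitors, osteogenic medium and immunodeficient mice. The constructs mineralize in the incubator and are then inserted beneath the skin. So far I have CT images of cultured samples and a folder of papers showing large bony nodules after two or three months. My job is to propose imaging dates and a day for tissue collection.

Before I copy any dates from those papers, I need to see what went into their implants. Large late nodules often depend on BMP-2, and it is absent from my list. Without an osteoinductive factor, mineral formed in a hydrogel during culture can disappear under the skin. Waiting for a stronger signal could cost me the whole experiment.

First, I will verify what is added on the day of surgery. If the answer is nothing, the relevant published curves are those of the controls without BMP-2.

Second, I will ask what the tissue is for. If it must persist, or contain trabeculae or marrow, I will put BMP-2 in at implantation and plan a longer study. The host may then supply some of the mineral, which I would need to check if its source matters.

Third, if we keep the present recipe, I will propose imaging at roughly one, two and three weeks, with all terminal work finished by the third. I expect to see mineral then, though not necessarily an increase. From around five weeks there may be almost none.

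Fourth, I need the constructs to be visible from the start. I will supplement the first three days of osteogenic induction with supersaturated calcium and phosphate and check them by CT before surgery. This can precipitate mineral chemically, and it is no assurance that the deposit will stay.

Fifth, I will test the dates in a small pilot, because support for them is slight and gives me no peak week or expected Hounsfield value. I will scan weekly through week 5 with a constant threshold and a hydroxyapatite phantom. Content equals mineralized volume multiplied by mean mineral density, and retention equals content divided by that implant's baseline content.

Finally, I will fix collection ahead of any substantial fall in retention and verify the mineral in sections.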